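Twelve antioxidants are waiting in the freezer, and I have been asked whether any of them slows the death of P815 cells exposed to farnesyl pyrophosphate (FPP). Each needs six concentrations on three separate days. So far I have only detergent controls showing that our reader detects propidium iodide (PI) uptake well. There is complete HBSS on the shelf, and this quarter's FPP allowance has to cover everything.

FPP-driven PI uptake depends on extracellular calcium, yet calcium-containing buffers can take FPP out of solution. That rules out complete HBSS for an economical assay, however I prepare the stock. Ten minutes with FPP in plain saline, followed by calcium, should let me detect death with roughly three to six times less lipid.

After two washes in calcium-free PBS, my cells go into 0.9% NaCl containing 2.5 µg/mL PI, at 100,000 per 80 µL well. They get 20–30 minutes with antioxidant, and I take baseline readings, exciting at 531 nm and collecting at 632 nm. Next I add 20 µL of 5× FPP in saline and mix. For a final 12 µg/mL, that working solution is 60 µg/mL.

Then comes the part that matters most. I leave the wells for 10 minutes without calcium, expecting no rise, and only then mix in 2 µL of 100 mM CaCl₂ for a final 2 mM. Both additions must follow the same pipetting rhythm so that the delays match. Reading starts at once and repeats every 30 seconds for 60 minutes, with each signal divided by its own baseline.

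Before using any antioxidants, I need to try 6, 9, 12, 18 and 30 µg/mL and choose the lowest dependable dose. Near threshold, the rise could take most of the hour. That plate should also compare calcium first with calcium last in saline, with a microscope check for deposits, because the saving could partly reflect other buffer ingredients.

Each day I will confirm that lipid alone and calcium alone stay flat, and include 100 µM triphenylphosphine oxide as a protection reference. Some antioxidants bind metals, so I must exclude calcium chelation. High potassium would also protect, so I will keep it low. These doses will not tell me potency in tissue, where calcium is always present.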